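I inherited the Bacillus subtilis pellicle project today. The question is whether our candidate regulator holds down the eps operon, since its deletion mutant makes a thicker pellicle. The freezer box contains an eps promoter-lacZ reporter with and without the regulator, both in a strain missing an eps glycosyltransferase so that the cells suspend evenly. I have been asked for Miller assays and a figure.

My figure is supposed to explain pellicles, yet neither strain makes the polysaccharide. Can I assume the shared deletion drops out? Only if it leaves the regulator's effect alone. Blocking synthesis can give a regulator an apparent job that almost disappears in producing cells. Support for that comes from just one regulator and promoter in another species, with feedback or stress as unproven explanations, so I need to check here.

First, I need the same reporter in the wild type and the regulator single mutant. Those two will decide the answer, and the freezer pair completes the set.

Second, I'll grow independent replicates of all four side by side in standing pellicle medium. Shaking could hide the behavior I care about.

Third, I have to cope with the clumps, which can distort readings too. Homogenizing each entire culture and checking that aliquots agree seems sensible, though it isn't a validated fix. Miller units are 1000 × (A420 − 1.75 × A550) / (minutes × mL assayed × OD600). If lumps survive, I'll lyse thoroughly and use total protein in the assayed lysate as the denominator for every strain.

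Fourth, I'll give the fold change and absolute difference within each background, since a ratio can flatter a tiny change. The interaction term of a two-way ANOVA on log activity will test whether the ratios differ.

Fifth, if the backgrounds agree, I can use the convenient pair under these conditions. If only that pair responds, I'll rebuild the strains to rule out stray mutations. An effect that survives gets labeled background dependent, with no claim about normal pellicles.

Finally, if the intact pair barely differs, I'll try deletions and reporters for other components, starting with TasA. The thick pellicle could need the polysaccharide even if this regulator hardly touches its transcription.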